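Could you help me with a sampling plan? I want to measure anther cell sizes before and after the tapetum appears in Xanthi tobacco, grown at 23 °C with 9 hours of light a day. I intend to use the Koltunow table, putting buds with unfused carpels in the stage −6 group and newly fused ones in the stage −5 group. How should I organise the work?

Sorted that way, your "before" measurements would include anthers that already have a tapetum. Under your conditions, the inner tapetum forms while the carpel tips are still unfused, sometimes about two days before they join. One bud can therefore be stage −6 by its pistil and −5 by its anthers.

Number each bud and section it. Record carpel fusion, inner tapetum and outer tapetum separately, looking especially carefully at buds whose tips nearly touch. Assign your groups from the anther sections, and admit only anthers lacking both layers to the "before" group.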